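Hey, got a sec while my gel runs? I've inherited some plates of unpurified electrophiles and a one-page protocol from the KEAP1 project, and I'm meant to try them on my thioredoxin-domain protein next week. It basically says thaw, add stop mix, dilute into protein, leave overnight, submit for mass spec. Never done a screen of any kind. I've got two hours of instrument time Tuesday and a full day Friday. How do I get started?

Use Tuesday to check that your protein survives the protocol, and Friday to screen. First ask for the plate map, expected adduct masses and stop mix recipe.

On Monday, set up protein alone, with DMSO, with stop mix, with quenched and unquenched blank reactions, and with a few library wells. Absent specifics, try 1 µM protein and 20 µM compound at pH 7.5 and 4 °C. Reduce and desalt the protein first, since oxidised cysteines won't label and DTT consumes electrophiles.

On Tuesday, look for strong signal and unmodified blanks, and add some one-hour incubations, including iodoacetamide as a positive control. Thioredoxin cysteines can be very reactive, so if everything labels, cut the time or concentration. The stop mix may contain hydroxylamine, which some proteins don't tolerate. If it spoils the signal, skip it, provided the unquenched blank leaves mostly unmodified protein. If both blanks fail, dilute further.

Set up one plate on Thursday, including blanks, sized to Friday's injection capacity. Confirm hits with purified compounds.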